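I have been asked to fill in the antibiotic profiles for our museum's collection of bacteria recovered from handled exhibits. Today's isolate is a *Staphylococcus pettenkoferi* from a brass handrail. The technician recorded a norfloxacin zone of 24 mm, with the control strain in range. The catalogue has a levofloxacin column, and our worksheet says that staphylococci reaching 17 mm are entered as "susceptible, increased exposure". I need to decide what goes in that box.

Before typing anything, I should ask what is normal for this species. Its norfloxacin zones usually sit around 36 mm, so mine is about 12 mm short. The 17 mm cutoff serves the whole genus, and levofloxacin-resistant *S. pettenkoferi* can clear it with zones in the low to middle twenties. That makes this isolate suspect, though not proven resistant. I will leave the box pending, measure the levofloxacin minimum inhibitory concentration, and enter resistant if it exceeds 1 mg/L. I will treat other zones below roughly 30 mm likewise, remembering that this trigger is unvalidated.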